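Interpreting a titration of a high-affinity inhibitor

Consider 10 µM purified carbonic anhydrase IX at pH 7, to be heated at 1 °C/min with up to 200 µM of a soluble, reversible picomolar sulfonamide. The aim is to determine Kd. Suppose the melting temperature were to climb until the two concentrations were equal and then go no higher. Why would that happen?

Certain sulfonamides do behave this way with this enzyme, contrary to equilibrium theory, and a full-curve fit then understates their affinity. Slow dissociation and irreversible denaturation of the complex are possible causes, but neither has been tested.

Obtain a working Kd by constraining the ligand-depletion model to the zero-ligand and equimolar points. Then acidify towards pH 5 until an entire titration fits, remeasuring the zero-ligand Tm. Multiplying each Kd by the fractions of both partners in their binding protonation states gives intrinsic constants. Although agreement reveals nothing about the cause, adopt the estimate when these lie within about twofold.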